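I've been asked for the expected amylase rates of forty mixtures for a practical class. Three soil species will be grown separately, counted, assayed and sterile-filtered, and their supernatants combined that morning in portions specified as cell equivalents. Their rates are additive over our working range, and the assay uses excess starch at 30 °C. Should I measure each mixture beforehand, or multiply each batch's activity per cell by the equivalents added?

The obvious concern is that the enzymes might help or destroy one another, but their rates are known to add.

I would, though, be treating output as proportional to a head count. In living cocultures that can mislead, because accumulated enzyme may flatten out as density rises. Halving a population can then leave its activity nearly intact, which gets mistaken for stimulation by a neighbour.

For that to happen, cells must do their secreting at a density different from the one I measured. These mixtures contain no cells. Secretion ends at the filter, and half as many cell equivalents simply means half as much of the same liquid, carrying half the enzyme.

Forty advance assays are unnecessary. I'll multiply each batch's per-cell activity by its equivalents, add the contributions, and divide by the final volume.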